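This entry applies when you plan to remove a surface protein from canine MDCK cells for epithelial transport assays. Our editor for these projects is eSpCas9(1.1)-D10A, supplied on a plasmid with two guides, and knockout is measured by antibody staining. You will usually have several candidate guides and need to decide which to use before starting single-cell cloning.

Choose guides by testing them in pairs with the nickase.

1. Retain poor nuclease cutters, including 21-nt guides. They can pair effectively in plasmid-transfected human lines, though dog cells need their own test.
2. Give each a strong opposite-strand partner within about 100 bp, with PAMs outward, because two weak guides cannot be assumed to work.
3. At equal total DNA, require the pair to clearly outperform both single nicks and the weak guide with nuclease. This confirms that pairing helps.
4. Clone cells from the pair giving the greatest staining loss, since that reflects your actual editor.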